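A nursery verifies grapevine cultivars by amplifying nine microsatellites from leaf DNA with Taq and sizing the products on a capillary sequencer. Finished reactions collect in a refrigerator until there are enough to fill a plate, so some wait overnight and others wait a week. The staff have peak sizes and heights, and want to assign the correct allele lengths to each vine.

Taq copies the allele and appends an A, giving length N. The enzyme survives cycling and, even refrigerated, can append another base. Each N+1 molecule consumes one N molecule, so peak heights H give the converted fraction as H(N+1)/[H(N) + H(N+1)]. As this approaches one, a clean peak remains at the wrong length, which is why you need a fresh run for comparison.

Both additions are Taq's work, so extra enzyme or longer final extension favors both. Prevention therefore means stopping Taq promptly, by freezing at −20°C, adding three volumes of formamide, or bringing EDTA to about 3 mM.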